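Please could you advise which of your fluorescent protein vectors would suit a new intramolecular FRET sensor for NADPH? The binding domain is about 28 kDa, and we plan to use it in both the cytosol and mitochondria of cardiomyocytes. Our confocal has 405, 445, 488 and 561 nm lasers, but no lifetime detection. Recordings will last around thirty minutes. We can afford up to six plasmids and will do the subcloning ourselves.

I'd use mTurquoise2 as the donor and cpVenus173 as the first acceptor to try. The donor is bright, photostable and well matched to your 445 nm laser, and the pair works well for ratio imaging without lifetime detection.

These are the six plasmids I'd choose, by insert:

- mTurquoise2 provides the donor and your donor-only control.
- cpVenus173 often gives larger responses because it changes the acceptor's orientation.
- mVenus provides a second geometry, since the best one is hard to predict.
- Mitochondrially targeted mTurquoise2 provides a localisation control and a targeting sequence, ideally tandem COX8 presequences, which help import large sensors.
- mNeonGreen is a bright alternative acceptor, though its emission is harder to separate from the donor's.
- A linked mTurquoise2 and Venus fusion gives you a constant FRET standard for checking bleaching and drift.

Start with the fluorophores on the ends of the intact domain, even if those ends sit together and barely move. Rotation alone can change FRET, whereas inserting both into moving loops risks disturbing folding or closure. Make a few more circular permutants of mTurquoise2 and mVenus by PCR and cross all donors with all acceptors, keeping loop insertion as a fallback in case the ends don't work for your domain.

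Try both fluorophore orders with a few short linkers, and screen in bacterial lysates before moving to myocytes. Check selectivity against NADP+, NADH and ATP. The finished coding sequence will be about 2.3 kb, which fits adenovirus or AAV, and you'll need viral delivery for adult cells.

Excite at 445 nm and collect roughly 460 to 500 nm and 520 to 570 nm simultaneously. Low power and one frame every 10 to 15 seconds should be comfortable for thirty minutes. Avoid 405 nm, which is more phototoxic, and measure untransduced cells under the same treatments, because mitochondrial flavins fluoresce at these wavelengths and change with redox state.

The most useful extra construct is a non-binding mutant for each compartment. Venus is somewhat pH sensitive, and the matrix sits near pH 8 and shifts with metabolism, so calibrate at each compartment's pH.

If flavin background overwhelms the signal or you need to avoid 445 nm excitation, swap in mNeonGreen with mScarlet-I, excited at 488 nm. Flavins still contribute there and ratio changes are often smaller, so try raising expression of the cyan version first.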